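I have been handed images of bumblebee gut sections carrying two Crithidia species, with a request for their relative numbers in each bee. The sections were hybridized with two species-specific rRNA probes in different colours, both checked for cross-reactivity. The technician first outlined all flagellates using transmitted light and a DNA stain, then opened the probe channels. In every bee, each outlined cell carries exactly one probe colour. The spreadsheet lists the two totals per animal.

My first question is whether the two totals leave anything out. With rRNA probes they can, because a probe that behaves well on controls may miss parasites in a mixed infection. If parasites are found only through their species labels, the missed ones are invisible, and dividing by the sum favours whichever species stains more reliably. In that situation I would want a genus-wide probe on an adjacent section from every bee, and I would report any deficit as unassigned.

These flagellates, though, were outlined before anyone looked at the probe channels. A cell missed by both probes would have appeared as an outline without colour, and there are none in any bee. No cell carries both colours either. The two totals therefore already account for the independently counted population, and further staining has no gap to explain.

I will calculate A/(A + B) for each bee, with A and B as the two species totals, and give the second species the remainder. For the overall summary and its uncertainty, I will treat bees as the replicates.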